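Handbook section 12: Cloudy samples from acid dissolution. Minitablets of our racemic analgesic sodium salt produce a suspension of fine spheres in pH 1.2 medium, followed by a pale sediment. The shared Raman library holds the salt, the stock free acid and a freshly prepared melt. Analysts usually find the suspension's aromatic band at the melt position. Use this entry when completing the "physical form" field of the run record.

1. Collect tablet surface, suspension and sediment separately at several times, and measure them wet at once. Crystallization can be local and quick.

2. Note the pH each time, because the salt can neutralize the medium and redissolve the product.

3. Compare complete spectra with the library, including 2850–3100 cm⁻¹. A polymorph missing from the library may share one melt band yet show shoulders elsewhere.

4. Always test every fraction for order, using crossed polarizers with stage rotation or wet diffraction. This step matters most, because even perfect spheres with the expected band can be crystalline. Check birefringent spots by Raman, since they may be salt.

5. Do not rely on a dark second harmonic image. Racemates often form centrosymmetric crystals, which that technique misses.

6. Confirm unfamiliar forms by powder diffraction and repeat the run. Record any drying, since both drying and variation between runs can change the form found.

7. Enter "amorphous" only if the complete spectrum matches the melt and step 4 finds no order. Give the location and time, because the finding applies only there.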